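When recovery depends on where something sits, the recovered sample gives a skewed picture. Preparing a retina for the microscope removes variable amounts of its sparse outer margin. Total cell counts fall while average density rises, so fair comparisons use an area that every retina retains.

Similarly, biologists measure migration by staining cells that have crossed a membrane and stuck to it. Those that cross and then detach are thrown out with the dish, and crossing is underestimated unless someone collects them.

**Exercise.**

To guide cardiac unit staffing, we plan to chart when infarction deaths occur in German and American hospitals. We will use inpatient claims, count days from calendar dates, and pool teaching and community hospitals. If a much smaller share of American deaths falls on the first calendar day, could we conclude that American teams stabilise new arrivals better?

**Solution.** Capture here depends on position in time, and losing one end of a distribution reshapes the rest. The hours before admission are the retinal margin, and patients who die then are the detached cells. Their omission makes American deaths seem fewer and later, so the chart could show this pattern with equally good care.

The conclusion does not follow, because billing differs. Deaths just after arrival normally enter German inpatient data, but may be outpatient visits in the United States. Removing same-day stays everywhere would give a common region, but erase the day in question. Instead, obtain American emergency deaths without admission, with infarction listed first, and add them to the cases and deaths. Then redraw the chart and check whether the arrival-day shares converge.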